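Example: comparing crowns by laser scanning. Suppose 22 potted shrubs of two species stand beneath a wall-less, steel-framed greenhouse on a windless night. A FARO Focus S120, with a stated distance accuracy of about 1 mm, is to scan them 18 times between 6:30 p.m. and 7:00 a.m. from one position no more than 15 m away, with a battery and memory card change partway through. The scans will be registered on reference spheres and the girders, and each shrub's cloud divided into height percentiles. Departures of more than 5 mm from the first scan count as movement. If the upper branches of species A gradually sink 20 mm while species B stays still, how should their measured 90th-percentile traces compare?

A laser scanner records the distance and direction of each surface its beam strikes, building a cloud of points relative to the instrument. Registration then rotates and shifts each cloud so that fixed objects, here the spheres and girders, coincide across scans. A shrub's 90th-percentile height is the level below which nine tenths of its points lie. It follows the upper crown and, because it draws on many points, is little affected by random error in individual measurements.

Changing the battery and card could nudge the scanner, and a tilt of only about 0.02° would displace raw heights by 5 mm at 15 m. However, a nudge moves the whole cloud together, references included, which is exactly what registration corrects. With fixed spheres and girders at this range, the remaining mismatch should be roughly a millimetre or two, below the 5 mm threshold and about a tenth of the expected movement. Any remainder would also appear as a single step shared by neighbouring shrubs of either species, so it could not produce a gradual decline in species A alone. The changeover does not alter the comparison.

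Both traces begin at zero when expressed relative to the first scan. As the upper branches of species A sink, its trace should fall progressively over the 18 scans, taken about 45 minutes apart, and finish roughly 20 mm lower. The exact drop depends on how much of the visible upper crown moves together. If the sinking is steady, the trace will cross the threshold about a quarter of the way through the night, at around 9:30 to 10:30 p.m.

Species A will thus show clear downward movement, while species B stays essentially flat, fluctuating by a millimetre or two and remaining within the 5 mm limit.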